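Expectations learned on one group make the next seem more like it than it is. Chemists tracking a ring along a molecular thread expect a certain NMR signal to move one way when the ring arrives. Attach a large, flat porphyrin to the ring and the signal moves the other way, probably because the molecule now folds.

Physiologists meet this when warming mice to mimic fever. A chamber setting that suits the common C57BL/6J strain overheats C58/J mice, possibly because they are hyperactive. The mechanisms are unrelated, but each rule depends on a trait of its original subjects.

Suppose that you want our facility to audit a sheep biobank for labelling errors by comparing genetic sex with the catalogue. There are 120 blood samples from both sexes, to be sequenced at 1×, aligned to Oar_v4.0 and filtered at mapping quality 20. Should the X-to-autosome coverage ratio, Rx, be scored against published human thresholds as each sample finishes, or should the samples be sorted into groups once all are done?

Scoring on arrival relies on an outside standard, and so presumes that your animals resemble its source. The human female threshold of 0.80 corresponds to the familiar signal shift or chamber setting, and your sheep to the altered molecule or new strain. With this processing, ewes cluster around 0.74 and rams around 0.42, perhaps owing to gaps in the assembly. Typical ewes would go unconfirmed, casting doubt on sound labels and leaving ewes mislabelled as rams unresolved. Unlike the mice, your samples need no different treatment, only a different reading.

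We recommend waiting and setting the cutoffs from the batch. Plot Rx, confirm two separate modes, and locate them with two-cluster k-means. The upper mean should be roughly twice the lower. Begin by calling XX where the whole 95% confidence interval exceeds 0.65 and XY where it is below 0.50, adjusting these limits to fit your gap. Leave other samples undetermined, and then compare the calls with the catalogue.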